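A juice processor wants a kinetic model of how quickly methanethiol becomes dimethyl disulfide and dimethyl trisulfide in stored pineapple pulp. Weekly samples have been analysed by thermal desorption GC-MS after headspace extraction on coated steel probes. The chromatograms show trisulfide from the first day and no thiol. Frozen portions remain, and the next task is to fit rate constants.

Start from what produces each peak:

Area = response factor × recovery × (amount present + net amount formed during analysis).

The model needs the amount present. If thiol recovery approaches zero, an absent peak says nothing about it. If sampling creates trisulfide, the fit credits that to storage. Steel-cored probes, even with carbon coatings, can miss the thiol and may inflate polysulfides, although oxidation on steel remains unproven.

Recovery must therefore come first. Fast uptake needs area, suggesting thin-film SPME. Capacity without exposed steel suggests adding one glass-jacketed PDMS stir bar. Transfer takes time, so suspend both over 3 g of retained pulp plus internal standard in a sealed 20 mL vial, unstirred, for 150 minutes at 40 °C. Desorbing them together at 240 °C sums their catch.

Next, isolate the formation term by spiking only methanethiol, near 10 µg/kg, and watching for polysulfide increases, which mixed standards conceal. This check matters because laboratories report inconsistent outcomes.

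Finally, calibration in pulp supplies response factor times recovery. Fit rates to the remeasured concentrations.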